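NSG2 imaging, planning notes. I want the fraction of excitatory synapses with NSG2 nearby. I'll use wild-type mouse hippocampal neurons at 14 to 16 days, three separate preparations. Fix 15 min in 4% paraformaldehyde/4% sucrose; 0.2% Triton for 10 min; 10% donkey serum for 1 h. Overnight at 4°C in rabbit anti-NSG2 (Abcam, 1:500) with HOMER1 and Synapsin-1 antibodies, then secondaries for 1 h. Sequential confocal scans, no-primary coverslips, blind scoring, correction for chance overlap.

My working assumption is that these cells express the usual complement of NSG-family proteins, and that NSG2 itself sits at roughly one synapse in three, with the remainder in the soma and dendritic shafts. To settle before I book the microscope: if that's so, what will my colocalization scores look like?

The score depends on what the antibody recognises and on how often unrelated puncta fall beside a synapse.

NSG1 is a related protein present in these neurons, and it also occupies dendritic endosomes. If the antibody bound it, no-primary coverslips would not reveal the error. To raise the score from a third to a half, however, NSG1 would have to be detected at a quarter of the synapses lacking NSG2. That requires both strong cross-reaction and a substantially separate distribution. The proteins are only about half identical, leaving ample distinct sequence for a selective antibody, and they share many of the same vesicles, where extra signal would add no new positives. Nothing given points to cross-reaction, so a large distortion is unlikely. The immunogen and any NSG1 testing on the datasheet are worth checking.

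Chance overlap is more certain to contribute, because shaft endosomes often lie within confocal resolution of a synapse. The planned correction handles this, provided that randomisation stays within the dendrite and somata are excluded. Randomising across empty coverslip would underestimate chance. As a rough illustration, 15% chance overlap would turn a true 33% into a raw 43%. Subtracting chance gives 28%, and dividing that by the remaining 85% recovers 33%.

The expected result is therefore that roughly a third of paired HOMER1/Synapsin-1 puncta will have NSG2 nearby after correction, with raw scores somewhat higher and clearly above the randomised values. NSG2 should tend to lie closer to HOMER1 than to Synapsin-1, often adjacent to it. Whole-image pixel correlations, and the share of total NSG2 signal at synapses, should be modest because so much of the protein is in somata and shafts. The plan is sound enough to book the microscope.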